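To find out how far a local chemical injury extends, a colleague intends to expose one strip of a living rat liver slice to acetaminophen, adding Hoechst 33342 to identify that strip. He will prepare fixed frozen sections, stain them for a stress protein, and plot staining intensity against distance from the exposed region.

Ordinarily he would stain first and photograph both channels together, but that could erase his reference strip. In fixed tumor cryosections, wetting spreads live-applied Hoechst to all nuclei. Whether liver behaves likewise is unsettled, so he should allow for it. He can photograph each section dry, immunostain, and match the images by outline, a practical approach of uncertain precision. Distances then run from the dry band's center. Unless a spare section keeps its band through the full protocol without nuclear counterstain, he should take the dry photographs first.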